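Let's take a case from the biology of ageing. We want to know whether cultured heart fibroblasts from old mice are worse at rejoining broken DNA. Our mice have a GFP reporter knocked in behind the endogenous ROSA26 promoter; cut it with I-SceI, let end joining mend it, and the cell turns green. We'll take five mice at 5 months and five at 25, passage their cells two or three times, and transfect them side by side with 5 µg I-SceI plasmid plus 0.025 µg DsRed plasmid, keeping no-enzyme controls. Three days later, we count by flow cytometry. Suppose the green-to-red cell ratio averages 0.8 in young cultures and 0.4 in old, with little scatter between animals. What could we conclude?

I first ask what this kind of assay takes for granted. It grew up in readily transfected, dividing cell lines, and it relies on the reporter being expressed equally and the enzyme being delivered comparably in the cultures being compared. Do old primary fibroblasts meet those conditions?

If ROSA26 fell silent with age, repaired cells would stay dark, and the no-enzyme controls wouldn't warn me. But to explain this result, about half the old cells would need a silent locus, or dim enough expression to miss the gate, consistently across five mice. Silencing is mainly a problem of randomly integrated transgenes and viral promoters. This is an endogenous, broadly active promoter, used precisely because it stays on in adult tissues. A modest dimming would hardly alter a count of clearly green cells, so I think this explanation is unlikely.

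Old cultures may also transfect less well or divide more slowly. The red count largely corrects for delivery, and the small DsRed dose helps keep that signal from saturating. Growth affects green and red cells within each culture similarly, so it should mostly cancel over three days. Early passage also limits senescence acquired in the dish, although cell-cycle state could be part of why repair differs.

I would conclude that cultured heart fibroblasts from 25-month-old mice complete GFP-restoring end joining at about half the frequency of those from 5-month-old mice. That supports an age-related decline in rejoining these breaks, without identifying the failing step, measuring fidelity, or establishing the size of the decline in the intact heart.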